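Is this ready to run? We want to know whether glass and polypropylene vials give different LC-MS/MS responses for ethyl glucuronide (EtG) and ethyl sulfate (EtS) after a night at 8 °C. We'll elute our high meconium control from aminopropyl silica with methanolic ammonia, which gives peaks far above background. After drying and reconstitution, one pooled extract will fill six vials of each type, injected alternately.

You are sending a lightly cleaned sample into a sensitive measurement, where its other ingredients can mask the target. In a similar way, bacterial RNA that stays with a purified protein may weaken its apparent DNA binding by occupying the binding surface.

Methanolic ammonia does release meconium interferences. That is why trace measurements call for ammonia in acetonitrile to elute EtS, then 1% formic acid in methanol to clear impurities, and 3% to elute EtG.

To mislead you, though, suppression would have to erase the peaks or differ between the extracts being compared. Your peaks are strong, and every vial starts with the same liquid. Both sets may read low, but a difference between them still comes from the vials. Run it as written and compare mean responses.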